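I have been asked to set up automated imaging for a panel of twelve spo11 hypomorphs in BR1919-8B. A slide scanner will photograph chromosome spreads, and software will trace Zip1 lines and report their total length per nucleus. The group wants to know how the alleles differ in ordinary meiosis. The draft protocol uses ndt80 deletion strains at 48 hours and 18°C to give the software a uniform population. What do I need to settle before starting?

My first concern is the cells, since a scanner will faithfully trace synapsis gained during arrest. That hold takes some severe hypomorphs from rare fragments to some synaptonemal complex in almost every prophase nucleus. Others, from practical experience, barely move, so my length differences could be skewed and even reordered. I need a Red1 channel for approximate staging instead. I know of no test showing that this ranks more accurately, but it leaves prophase unextended. I will request NDT80 diploids, harvest at 30 hours at 18°C, and trace at least 100 Red1-positive nuclei each.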